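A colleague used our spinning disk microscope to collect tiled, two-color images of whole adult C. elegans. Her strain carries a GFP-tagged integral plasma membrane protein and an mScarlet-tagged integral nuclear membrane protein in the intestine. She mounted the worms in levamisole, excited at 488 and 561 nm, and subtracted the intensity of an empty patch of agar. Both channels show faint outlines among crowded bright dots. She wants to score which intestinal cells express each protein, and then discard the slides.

Imaging live and subtracting a blank is the usual routine, but a blank cannot remove light that comes from inside the gut. Intestinal granules fluoresce in both channels, and their patchy signal can hide a weakly expressing cell.

She should heat-fix the worms. Although one might expect heat to ruin the tags, brief treatment at 95°C nearly eliminates the granule signal at both wavelengths, and proteins anchored in membranes generally retain their fluorescence and position. These handling details are starting points.

1. Rinse day-one adults in S medium and leave them in a minimal volume in a 1.7 ml polypropylene tube. Leave out levamisole, which can elongate nuclei during fixation.
2. Add about 1 ml of water preheated to 95°C. Test exposures from a few seconds to a minute, and adopt the shortest that clears the granule signal.
3. Cool promptly, let the worms settle, and return them to S medium.
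4. Mount on a grooved 10% agar pad cut smaller than the coverslip, and seal with beeswax. Spare worms keep for months at 4°C with sodium azide.
5. On the day of fixation, image the treated worms and live siblings in 3 mM levamisole with identical acquisition and display settings. Include untagged worms in both conditions.
6. From the untagged worms' mean intestinal intensities, calculate (fixed − background)/(live − background). The result should be far below one.
7. Compare each reporter's brightness and pattern with the live animals in regions free of granules.

The last step matters because a tag can remain bright after losing its organization. Soluble, peripheral membrane, nuclear interior and mitochondrial reporters preserve poorly and should be imaged live. Heat also rounds the lumen and appears to collapse the excretory canal, so neither shape should be scored after fixation. Support for the method comes from limited image comparisons, and blue autofluorescence has not been tested.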